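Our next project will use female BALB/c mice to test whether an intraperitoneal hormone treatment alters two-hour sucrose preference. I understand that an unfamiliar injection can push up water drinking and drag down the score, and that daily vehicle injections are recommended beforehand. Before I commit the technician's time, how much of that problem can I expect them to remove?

In single-housed male C57BL/6JRj mice, expect essentially all of it to go, with water returning to baseline. Daily spacing works there, without being proven best. Your females are another sex and strain, so check whether they react. Once drinking is stable, give half of them vehicle and leave half uninjected that day. Without a rise in water, lengthy habituation is probably unnecessary.

If water rises, budget about two weeks and inject vehicle daily until injected-day water is back at baseline. Then test against concurrent vehicle controls, analyzing water and sucrose separately.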